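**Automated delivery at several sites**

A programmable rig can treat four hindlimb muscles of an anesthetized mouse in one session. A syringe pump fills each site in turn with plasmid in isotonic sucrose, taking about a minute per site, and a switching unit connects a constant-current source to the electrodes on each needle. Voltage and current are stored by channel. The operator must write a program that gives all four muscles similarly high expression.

The customary program completes every injection and then pulses every channel, which leaves the first site waiting about three minutes longer than the last. The sites therefore receive different fields despite identical currents. A nonionic carrier increases the field by depressing conductance, and in living muscle that depression is short-lived even when the volume is large. Roughly 40% fades within a minute, enough to cut expression by about half. By five minutes, conductance is back at baseline or possibly above it.

The program should instead pulse each site the instant its injection finishes. Measure each channel's baseline first, and arm the source with about twice the baseline voltage available. Keep the electrodes centered in the bolus, use the pump's stop signal as the trigger and store the delay. Calculate G_pulse = I/V, taking G_baseline/G_pulse as an approximate relative field.

Recovery has been characterized only narrowly, and slow infusion may alter it. Validate the rig by measuring conductance and expression with zero-, one- and five-minute pauses in different muscles. If the hardware imposes a lag, set the current from the conductance measured at that lag.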